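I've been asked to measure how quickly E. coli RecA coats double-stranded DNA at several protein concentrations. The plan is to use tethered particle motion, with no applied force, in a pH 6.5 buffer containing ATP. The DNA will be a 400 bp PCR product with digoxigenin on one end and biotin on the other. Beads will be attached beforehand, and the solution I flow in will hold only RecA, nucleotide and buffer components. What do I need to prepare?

My default is to anchor the PCR product as it comes, and the weakness of that choice shows up in strand exchange assays. When a bead-borne RecA filament has to pair with a short blunt duplex to make a tether, it succeeds only about a third as often at pH 6.5 as it would on a target with single-stranded tails.

Here, though, I am adding no partner DNA. My tethers exist before RecA arrives, and the signal is their lengthening and stiffening as protein binds. Pairing efficiency never enters the measurement, and a fully duplex molecule is the substrate I've been asked about. The ordinary preparation is right.

1. I'll amplify the fragment with one 5′-digoxigenin primer and one 5′-biotin primer, then gel-purify it.
2. I'll coat the chamber with anti-digoxigenin, block it with BSA, and apply the DNA below 1 nM so that tethers are sparse.
3. I'll add streptavidin beads, let them bind, and rinse out the free ones.
4. I'll record the bare DNA and keep beads with symmetric motion of the expected size, as usual for selecting single tethers.
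5. I'll flow in RecA in the pH 6.5 buffer with magnesium, ATP and a regeneration system, note the time, and keep recording at constant temperature.
6. For each bead, I'll correct for drift and calculate Brownian motion in a sliding window. The wait before it rises gives the nucleation time, and the rise toward the plateau reports filament growth.
7. I'll repeat this in a fresh chamber for each concentration, keeping tethers that never rise in the analysis as waits longer than the recording.

I can order the two labeled primers today and use the blunt product directly.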